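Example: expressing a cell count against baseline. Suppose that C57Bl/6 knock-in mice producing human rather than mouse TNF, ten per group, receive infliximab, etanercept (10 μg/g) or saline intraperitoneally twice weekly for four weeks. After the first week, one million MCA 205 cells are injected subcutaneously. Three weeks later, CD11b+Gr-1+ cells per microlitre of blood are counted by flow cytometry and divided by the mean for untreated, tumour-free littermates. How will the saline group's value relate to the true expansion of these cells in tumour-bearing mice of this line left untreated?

The numerator is the blood count in tumour-bearing knock-in mice given saline. The denominator is the mean count in tumour-free littermates of the same line. Their ratio is the fold expansion associated with three weeks of tumour growth.

One might wonder whether human TNF fully replaces mouse TNF. It activates mouse TNF receptor 1 well but receptor 2 poorly, so tumour growth and suppressor cell numbers could differ from those in ordinary C57Bl/6 mice. That would matter if the aim were to estimate expansion in wild-type animals. Here, however, the quantity sought is expansion in this line. The saline group, the baseline littermates and the untreated tumour-bearing mice we want to describe all have the same TNF, so any effect of the knock-in is part of the true value.

The saline group differs from untreated tumour-bearing mice only by twice-weekly injections, which neutralise no TNF and should have a negligible effect beside that of a growing tumour. Counting cells per microlitre also keeps the measure independent of changes in other leukocytes. For illustration, 4,000 cells per microlitre against a baseline of 800 would be a fivefold expansion.

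The saline group's value will therefore match the true fold expansion in untreated tumour-bearing mice of this line, within sampling error, and it is the right reference for judging infliximab and etanercept.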